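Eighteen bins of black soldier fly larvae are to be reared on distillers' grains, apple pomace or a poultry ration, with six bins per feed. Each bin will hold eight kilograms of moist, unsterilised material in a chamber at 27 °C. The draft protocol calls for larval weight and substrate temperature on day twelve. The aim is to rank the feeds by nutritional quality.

Start from a bin's heat balance:

Heat capacity × rate of temperature change = microbial heat + larval heat − heat lost, with each heat term expressed per unit time.

Sharing a chamber equalises the surrounding air, but both heat sources depend on the feed. Early warming is probably microbial, whereas larval heat builds later. Bins can therefore stand over 20 °C apart and finish alike. Weight accumulates across that whole history, which a day-twelve reading cannot recover. The procedure follows from this.

1. Since the history matters most, measure every bin's core temperature at least daily from filling. Add pH, which can also diverge. Larvae can move, so check the edges and note where they cluster.
2. To locate growth in time, weigh a sample daily. Writing W₂ = W₁ × exp(rΔt) gives growth in percent per day as 100 × ln(W₂/W₁)/Δt, with Δt in days.
3. Plot growth, temperature and pH together, and compare the height, timing and duration of peaks. Readings from one bin are related, so test the diet-by-time interaction with bins as the repeatedly measured units.
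4. Look for slower growth during or after heating, and count survivors. Lethal ambient limits of roughly 37–44 °C do not apply directly to a core that larvae can leave, so total the time above several thresholds.
5. Where histories differ, report the joint effect of feed and the conditions it generated. If just one feed runs hot, regression cannot reliably untangle them.
6. To separate them, rear each diet with and without cooling at fixed ration, moisture and density. Verify that the cooled curves match. If the weight gap shrinks, heat is implicated.

How much weight heating costs is not established, which is why the last step is needed. Heat loss also varies with batch size, depth and aeration, and if your curves stay together throughout, the concern fades.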